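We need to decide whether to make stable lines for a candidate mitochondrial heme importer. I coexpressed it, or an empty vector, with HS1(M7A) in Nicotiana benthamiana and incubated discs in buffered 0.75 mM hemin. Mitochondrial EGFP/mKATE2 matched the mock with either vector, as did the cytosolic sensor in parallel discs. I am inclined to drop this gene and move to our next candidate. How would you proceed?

Keep the candidate for now. Your unchanged cytosolic ratio means there is no evidence that it ever encountered extra substrate. Discs probably absorb little hemin without surfactant, so the next gene could fail in the same way.

1. Generate heme internally by feeding 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours without light.
2. Deplete it separately with 0, 125, 250 and 500 µM gabaculine for 24 hours.
3. Compare summed EGFP/summed mKATE2 with age-matched mocks for each construct. Working sensors should read lower after ALA and higher after gabaculine in mitochondria, cytosol and plastids. Skip nuclei, which change very little.
4. Rerun hemin alongside, because results from different labs disagree and yours need checking. An ALA-only response implicates delivery.
5. Resume the hemin import test only once a delivery method lowers the cytosolic ratio relative to its vehicle.

Meanwhile, compare candidate and empty vector across the ALA doses. A mitochondrial difference would justify follow-up, although it would not by itself prove transport.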